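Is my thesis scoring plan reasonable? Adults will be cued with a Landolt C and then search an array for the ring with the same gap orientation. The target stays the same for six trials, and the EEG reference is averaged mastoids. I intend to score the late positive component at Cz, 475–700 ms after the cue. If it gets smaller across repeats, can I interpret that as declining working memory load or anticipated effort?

Yes, that is the standard interpretation, and it suits your design.

This window becomes misleading when the cues are photographs of objects. In adults searching for the same photographed object on consecutive trials, the voltage is generally negative and rises with repetition, even though responses get faster, errors drop and contralateral delay activity, an index of visual storage, shrinks. Someone equating more positive with more load would then infer growing demand from a task that is getting easier.

Your cues are Landolt Cs. They produce the usual late positive component, which declines as the target repeats, so conventional scoring is appropriate.

Baseline each epoch to the 200 ms before cue onset and take the mean at Cz from 475 to 700 ms. Average within each participant for presentations 1, 2, 3–4 and 5–6, and test the effect of presentation in a repeated-measures analysis. Expect the largest positivity when the target is new, and write up the decline as reduced working memory load or anticipated effort with repetition.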